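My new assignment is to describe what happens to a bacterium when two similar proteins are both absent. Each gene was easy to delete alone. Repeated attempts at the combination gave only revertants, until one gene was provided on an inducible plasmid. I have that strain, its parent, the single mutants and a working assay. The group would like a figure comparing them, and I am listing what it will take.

A quick figure from uninduced cultures would label cells as null when they may still make protein, and would mix gene loss with drug and plasmid effects. Calling the pair synthetically lethal would also be premature, since skewed recombination or slightly slower growth can explain the revertants.

So I will attempt curing. After banking the strain, I will carry several lines through daily thousandfold dilutions in rich broth without antibiotic or inducer, screening colonies each day for sensitivity. The earliest sensitive clones get PCR checks for both deletions, the backbone and the supplied gene's interior.

Sister clones share construction mutations, so I need genomes from the parent and intermediate as well as theirs. Any unexpected mutation gets two tests. Does restoring the gene, with expression confirmed, impair growth? Does disrupting it alone reproduce the phenotype?

My figure will show growth and phenotype for plasmid-free strains in unsupplemented medium. Each new mutant must prove viable. If mine keeps a plasmid that controls easily lose, becomes very sick or requires suppressors, I will report depletion and quantify the remaining protein.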